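Cysteine replacement is meant to isolate one residue's role. In the enzyme AMPK made in bacteria, one such replacement also prevents self-phosphorylation that stabilises a drug pocket, possibly by removing an oxidation site. The functional mutant can appear drug-insensitive.

Mutating a bacterial small RNA and repairing its target is meant to demonstrate pairing. If the same bases contact two required sites, a single repair fails and real pairing is missed. In each case, one edit causes two losses.

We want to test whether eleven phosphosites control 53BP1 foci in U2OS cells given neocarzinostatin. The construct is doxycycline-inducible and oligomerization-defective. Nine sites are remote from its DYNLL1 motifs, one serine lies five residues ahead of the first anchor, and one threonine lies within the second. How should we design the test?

Our targets overlap binding motifs, so an unnoticed second loss could be charged to the first.

| Case | Intended loss | Extra loss |
|---|---|---|
| AMPK | Cysteine | Stabilising phosphate |
| Small RNA | One pairing | Another pairing |
| 53BP1 | Phosphates | DYNLL1 binding |

This backbone needs DYNLL1 for foci, so wholesale replacement would inflate phosphorylation's importance. We cannot simply restore the extra loss, and should design around it.

Replacing the serine weakens binding from outside the anchor, probably directly, and adds to the threonine substitution's effect. Protect each anchor, at least five preceding residues and a short following margin. Change the nine remote sites to alanine together. Test the protected sites separately, singly and combined, comparing binding and foci with the parent and an anchor-disabled control.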